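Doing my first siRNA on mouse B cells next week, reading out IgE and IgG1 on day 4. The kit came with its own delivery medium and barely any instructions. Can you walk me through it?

I'd start with 1 µM siRNA, assuming this is a self-delivering kit such as Accell. Check that first, since lipid and electroporation kits need different protocols.

Activate purified B cells overnight in complete medium with anti-CD40 (1 µg/mL) and IL-4 (20 ng/mL). Wash, then plate 100,000 per well in 100 µL of delivery medium containing siRNA, both stimuli and 50 µM 2-mercaptoethanol. After 48 hours, check knockdown by qPCR in spare wells and restore FBS to 10%. On day 4, stain for viability, IgG1 and intracellular IgE, blocking surface IgE first.

Include non-targeting siRNA, positive control siRNA, delivery medium alone and normal medium. Going serum-free can reduce survival, and losing serum glucocorticoids can lower IgE even when IgG1 looks normal. Pilot 0, 1 and 2.5% FBS this week, with and without 100 ng/mL corticosterone during delivery (48 hours may need less, so check viability). Pick the lowest serum that keeps IgE near normal, since serum inhibits uptake. If steroid helps, give all delivery wells the same dose and wash it out when restoring FBS.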